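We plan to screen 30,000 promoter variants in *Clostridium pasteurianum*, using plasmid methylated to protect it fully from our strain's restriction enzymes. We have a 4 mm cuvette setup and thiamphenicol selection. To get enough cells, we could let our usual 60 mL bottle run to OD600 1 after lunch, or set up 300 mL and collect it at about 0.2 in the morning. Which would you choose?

Degradation of incoming DNA would be most people's concern in this species, but your methylation deals with that.

You're choosing between time and volume as ways of getting biomass. Waiting changes the cells' physiology as well as their number, and that can reduce the share that accept DNA. If it does so here, the afternoon bottle will give you a thinned-out library, and some of your best promoters will never be screened.

I'd start with the morning culture. In *C. acetobutylicum*, harvesting at OD600 0.2–0.25, together with a second wash and longer recovery, can improve yield by orders of magnitude. The cause is uncertain and labs disagree about the benefit, so I can only suspect that it carries over.

Try both harvests once with empty vector. Wash each twice in your cold anaerobic buffer, and resuspend to the same cell concentration, about 1.5 mL for either culture. Keep the pulse and recovery time identical, and plate tenfold dilutions. If the early harvest wins, use it for the library, and get any extra cells by adding volume.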